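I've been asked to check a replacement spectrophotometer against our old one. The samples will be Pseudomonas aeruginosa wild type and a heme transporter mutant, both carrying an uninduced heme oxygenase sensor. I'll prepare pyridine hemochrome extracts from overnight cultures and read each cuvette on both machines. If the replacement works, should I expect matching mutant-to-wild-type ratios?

Both strains harbour a reporter that acts on its target, and such reporters can change even the controls, much as strongly expressed, slow calcium indicators make some mouse neurons more excitable. Uninduced cells aren't sensor-free, and a mutant's heme deficit in them can become an excess without the construct, possibly owing to leaky expression.

But that misleads me only if I attribute the difference to the deletion. My question concerns two instruments reading one cuvette. Whatever the sensor did during growth, both receive the same extract.

I expect matching ratios within measurement error, whichever strain is higher. I'll use the cultures as planned, blank each machine and compare the paired readings.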